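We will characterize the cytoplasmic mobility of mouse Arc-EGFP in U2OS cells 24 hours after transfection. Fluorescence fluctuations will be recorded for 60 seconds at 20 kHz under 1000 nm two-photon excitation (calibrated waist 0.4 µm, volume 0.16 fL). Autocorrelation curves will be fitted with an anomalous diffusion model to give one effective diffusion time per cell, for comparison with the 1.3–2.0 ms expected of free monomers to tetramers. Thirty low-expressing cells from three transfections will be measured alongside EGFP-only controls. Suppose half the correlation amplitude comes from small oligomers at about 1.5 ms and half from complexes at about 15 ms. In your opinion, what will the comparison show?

An Arc-EGFP molecule spends nearly all of the recording in the dark, because the 0.16 fL focus is roughly a ten-thousandth of the cytoplasm. Occasionally it crosses the beam, taking about 1.5 ms in a small oligomer or 15 ms in a complex. Sampling every 50 µs resolves both passages, and 60 seconds spans about 4,000 of the slower transit times.

A complex is illuminated ten times longer per visit, so it could bleach before leaving and appear faster than it is. Erasing the slow contribution would require bleaching within a few milliseconds. At ordinary fluctuation spectroscopy powers this is unlikely, and such bleaching would probably produce a falling intensity trace. Water heating at those powers is also slight, so the molecule should be measured in essentially its undisturbed state.

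The other concern is that one anomalous component is being fitted to two populations. Neglecting the small axial term, the normalised correlation is 0.5/(1 + t/1.5) + 0.5/(1 + t/15), with t in milliseconds. It falls to half at the geometric mean of the two times, about 4.7 ms. The anomalous model will put its diffusion time near that point and absorb the broadened decay into an exponent of roughly 0.7–0.8. Weighting and fitting range might shift the time by tens of percent, but it would have to fall by almost 60% to reach the tetramer expectation. The analysis therefore affects the exact number without changing the comparison.

The effective diffusion time should be roughly 4–5 ms, about two to four times the 1.3–2.0 ms expected for free monomers to tetramers, and clearly longer than for EGFP alone. This correctly shows that Arc is, overall, less mobile than free small oligomers. The fitted time will describe neither population individually, and the exponent below one will not by itself demonstrate true subdiffusion.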